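What does an error bar leave out? I've been reading that a lineage's age, calibrated on one distant fossil, can move far beyond its bootstrap interval when the sequences are realigned or filtered differently. Every replicate inherits the same processing.

Some scores of attention to shapes versus details are similarly consistent within a sitting yet retest poorly, probably because temporary states last through the sitting. Neither internal check varies the thing that moves the answer.

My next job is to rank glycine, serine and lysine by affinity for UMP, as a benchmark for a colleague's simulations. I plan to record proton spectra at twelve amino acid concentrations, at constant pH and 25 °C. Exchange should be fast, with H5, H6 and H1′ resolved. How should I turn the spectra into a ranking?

I have several possible readouts, and settling on one would hide that decision from my errors. A proton would be my single alignment or sitting. Protons can disagree enough to invert an affinity order, for unknown reasons, so my benchmark could wrongly fail a good simulation.

I'll start with a dissociation constant (Kd) for each proton, as a diagnostic. Outliers often have tiny or nearly linear shifts. If that covers mine, I'll rank by shared-Kd fits and pass on the per-proton spread too. If large, saturating shifts clash, my colleague gets separate values. I'll rerank three times, omitting one proton each time, and flag any reversal. Because pooling is unvalidated here, the order needs another experimental technique behind it before it becomes a benchmark.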